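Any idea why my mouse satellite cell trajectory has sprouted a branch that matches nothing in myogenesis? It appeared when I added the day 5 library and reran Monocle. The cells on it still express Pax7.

My best bet is a technical difference in the day 5 library, which Monocle will readily draw as a branch. Color the trajectory by library, UMI count and cell cycle phase, then check the branch's top markers against these causes.

1. Dissociation stress or batch is likeliest. Fos, Jun, Egr1 and Hspa1a indicate stress, while low counts suggest poor quality or shallow sequencing. Cmss1, Cdk8, Gm42418 or Malat1 may indicate a library artifact, especially if also raised in unrelated day 5 cell types. Filter damaged cells, exclude stress and artifact genes from the ordering genes, and see whether the branch persists. Use align_cds cautiously, because library and time point are confounded.
2. The cells may be returning to quiescence, which is plausible five days after injury. Look for Spry1, Notch3 and Calcr with low Myod1 and Mki67. If so, keep the branch, as it probably represents self-renewal.
3. Cycling cells can form their own arm, marked by Mki67 and Top2a. Regress out the difference between S and G2M scores to retain the distinction from resting cells.
4. Doublets or ambient RNA can put Pax7 alongside Lyz2 or Pdgfra. Run scDblFinder and SoupX per library.

If it remains unclear, analyze day 5 alone and try Slingshot on the combined data. A branch with no distinct markers that vanishes with another method can be pruned. Before claiming a new state, confirm it in a second day 5 sample or by staining sections.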